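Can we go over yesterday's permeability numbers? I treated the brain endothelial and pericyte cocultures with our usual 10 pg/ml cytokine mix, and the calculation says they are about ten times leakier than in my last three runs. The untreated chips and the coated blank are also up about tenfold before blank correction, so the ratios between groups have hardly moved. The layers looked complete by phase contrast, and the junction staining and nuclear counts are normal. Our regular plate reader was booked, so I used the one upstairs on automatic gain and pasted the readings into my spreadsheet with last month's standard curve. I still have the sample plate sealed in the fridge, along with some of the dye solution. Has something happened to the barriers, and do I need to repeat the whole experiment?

Your barriers are very probably fine, and I wouldn't repeat the experiment yet. The coated blank has no cells to become leaky, so its tenfold rise points to the measurement. Fluorescence units depend on the instrument and gain, which means last month's curve cannot convert readings from upstairs.

You can probably rescue the run today:

1. Let the plate reach room temperature, sealed and in the dark, then spin it briefly and check for evaporation.
2. Make a dilution series from the saved dye in the same assay medium, including a medium-only background. Eight to ten twofold steps in duplicate, spanning your sample concentrations, should do. Use spare wells or an identical plate, with the same volume as your samples.
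3. Read standards and samples in one session at one fixed gain, with the brightest well below saturation. Either reader will work. Include diluted donor solution if you kept any.
4. Subtract the medium background, convert to concentrations and recalculate permeability. Then redo the coated blank correction, rather than dividing yesterday's results by ten.

If the blank and untreated chips return to their usual range, use the recalculated data. A day sealed in the fridge is normally fine for fluorescent dextrans and similar tracers if they were protected from light.

If everything is still tenfold high, check the spreadsheet against a good run for a changed dilution factor, unit, sampling time or misplaced paste. Then check the dye preparation, since a donor solution ten times stronger than the value in the calculation would give the same pattern. Standards made from that solution could hide the error, so compare it with a fresh dilution of stock.

I would only repeat the experiment if the samples cannot be read reliably or the controls remain abnormal after those checks, and I'd run a coated blank alone first. Putting standards on every plate will let you swap readers freely in future.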